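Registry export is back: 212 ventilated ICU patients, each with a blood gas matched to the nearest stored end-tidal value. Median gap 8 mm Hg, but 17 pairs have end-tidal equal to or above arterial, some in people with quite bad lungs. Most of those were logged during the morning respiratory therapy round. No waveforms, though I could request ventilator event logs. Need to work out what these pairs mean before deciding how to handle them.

My best bet is that most of these pairs compare different moments. Morning rounds bring suctioning, inspiratory holds, recruitment and setting changes. The first breaths after a pause can reach arterial levels even in bad lungs, and a ventilation change between the two readings can reverse the gap. Next likeliest are timestamp errors or a mislabelled venous sample, although venous blood would usually widen the gap, so I can largely drop that. True small negative gaps occur, mainly with healthy lungs and large, slow breaths.

The quickest check is to plot stored end-tidal values for 30 minutes around each gas. An isolated spike suggests a manoeuvre, a step suggests new settings, and a sustained reversal suggests calibration or physiology. I also need to know whether stored values are snapshots, averages or maxima, and whether gas times mean collection or analysis.

The event logs are worth requesting, for all 212 if possible, with a check on clock offsets. I'll then apply one rule regardless of gap: median end-tidal over the five minutes before sampling, with no manoeuvre or setting change in the preceding 20 minutes.

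I'll keep all pairs in the main analysis and report the stable subset alongside. Without logs, I'll instead tighten the matching window and exclude round hours for everyone, since deleting only these 17 would bias the gap upwards.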